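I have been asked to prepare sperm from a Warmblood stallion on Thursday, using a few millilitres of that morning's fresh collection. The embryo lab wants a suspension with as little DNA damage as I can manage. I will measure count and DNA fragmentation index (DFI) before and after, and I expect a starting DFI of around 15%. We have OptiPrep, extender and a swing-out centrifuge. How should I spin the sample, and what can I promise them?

My first thought is the usual 40% iodixanol cushion, but dead and fragmented sperm float on that along with the good ones. I would hand over nearly the DFI I started with. I need a 30% layer, because most good sperm are lighter than that and most damaged sperm are heavier.

I'll mix the 60% stock with isotonic buffer at 2:1 for 40% and at 1:2 for 20%. The gel-free semen gets an equal volume of warm extender, and that mixture gets an equal volume of stock, bringing it to 30%. Into a 15 ml tube go 2 ml of 40%, then 2 ml of semen mixture, then 2 ml of 20%. The spin is 1,000 × g for 20 minutes at room temperature.

I can tell the lab to expect slightly more than half the sperm, with DFI down by about two-thirds, to roughly 5%. I'll discard the surface band, leave the cushion band alone, and send them the cells from the 20%/30% interface.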